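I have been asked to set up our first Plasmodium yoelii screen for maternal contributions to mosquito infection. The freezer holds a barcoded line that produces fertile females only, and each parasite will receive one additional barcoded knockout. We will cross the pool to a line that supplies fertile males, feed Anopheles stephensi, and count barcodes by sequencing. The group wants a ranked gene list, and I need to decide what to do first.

Two barcodes that enter a cross in the same genome should be inherited in equal numbers overall. My background barcode should therefore make up half the reads at every stage, provided its mutation is neutral after fertilization. Knowing that it sterilizes males does not tell me that, and a ranking of targets alone would hide a problem.

I will start with a small replicated cross and compute B/(B + T), where B is background reads and T is summed target reads, in fully selected blood, oocysts and gland sporozoites. Blood will set my expectation for scatter. A falling or erratic share in mosquitoes means I need another female line.

In P. berghei, Δmap2 can look steady in blood and then fail in this way, so Δhap2 is preferred. That makes a hap2 deletion my first choice, although the evidence is narrow and I must test it in this species.

Only after a line passes will I rank targets against the blood fed, leaving background reads out of the totals. Leaving them out cannot remove genetic interactions, so hits will still need clonal confirmation.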